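Does a sharp band contain just one substance? When DNA breaks are labelled with fluorescent nucleotides, impurities in the dye stock can travel through the gel alongside the DNA and exaggerate the labelling. A detector adds together everything it can see at one position.

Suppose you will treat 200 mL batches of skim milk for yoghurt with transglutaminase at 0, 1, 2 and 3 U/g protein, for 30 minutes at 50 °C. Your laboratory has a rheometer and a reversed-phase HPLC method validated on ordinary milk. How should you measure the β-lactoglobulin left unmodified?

Treatment creates species that the method was never tested against, and any sharing the target's position will be counted as target.

| DNA labelling | Treated milk |
|---|---|
| Gel position | Retention time |
| Labelled DNA | Whey monomer |
| Dye impurities | Probably cross-linked products |
| Labelling overstated | Survival overstated |

The remedies differ, because a spin column removes dye impurities, whereas the interference in milk probably comes from the sample's own proteins.

Whey HPLC peaks can grow after transglutaminase treatment even as monomers disappear, so undiminished peaks need independent confirmation. Inactivate all batches identically, include unheated milk, and run non-reducing SDS-PAGE on a 4–20% gel beside milk protein standards. Look for β-lactoglobulin fading with dose, and calculate any loss by calibrated densitometry against the heated, enzyme-free batch.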